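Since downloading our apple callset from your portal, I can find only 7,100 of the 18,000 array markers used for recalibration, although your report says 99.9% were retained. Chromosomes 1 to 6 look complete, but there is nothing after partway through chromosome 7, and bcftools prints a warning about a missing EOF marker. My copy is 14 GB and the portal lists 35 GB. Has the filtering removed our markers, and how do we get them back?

Your download is almost certainly incomplete, and there is no sign that filtering removed your markers. The missing EOF warning means the compressed file ends prematurely, which is why it stops within chromosome 7 of apple's 17. You have 40% of the file and about 39% of the markers, so a complete copy should restore the rest without any reanalysis.

- Check that the destination has room for the full 35 GB, including under your quota, since a full disk would stop the transfer again.

- Download with a tool that can resume, such as wget -c or curl -L -C - -O followed by the quoted link. Get a fresh link if the old one has expired.

- Confirm the size and compare the checksum if one is listed. Running gzip -t on a .vcf.gz also checks for corruption, and bcftools should no longer warn. If a resumed copy fails, delete it and start afresh.

- Download the matching index or rebuild it with bcftools index -f, then use bcftools index -s to confirm that all 17 chromosomes have records.

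- Recount the markers with bcftools view -H -f PASS -R markers.tsv yourfile.vcf.gz | wc -l, where markers.tsv lists chromosome and position separated by a tab.

The final count may still be a little under 18,000. The 99.9% refers to array sites present in the callset, and markers that do not vary in your samples normally have no record. Repeating the count without -f PASS shows how many more are present but flagged by a filter.

Please rerun any analyses made from the partial copy, since some tools process truncated files with only a warning. If the download stops at the same point again despite sufficient space, send us the file name, exact byte count and error message so that we can check our copy and arrange another transfer, for example one chromosome at a time.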